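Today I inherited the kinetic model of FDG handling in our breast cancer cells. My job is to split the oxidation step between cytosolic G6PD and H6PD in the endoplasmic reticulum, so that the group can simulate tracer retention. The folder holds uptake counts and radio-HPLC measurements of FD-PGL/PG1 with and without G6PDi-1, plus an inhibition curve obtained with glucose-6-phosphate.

I am tempted to scale the G6PD rate by that curve and give the remainder to H6PD. But G6PDi-1, like DHEA, can push uptake and FD-PGL/PG1 upwards. My fit would then invent a large H6PD contribution, and every simulation would inherit it.

The split has to come from intact cells lacking each enzyme in turn. I will request separate knockdowns, with both proteins blotted at around 72 hours, followed by an hour of labelling in 1 g/L glucose. For each condition, my input will be (FD-PGL/PG1 area ÷ summed peak areas) × uptake per cell. Losing G6PD might remove around two thirds of the product, while losing H6PD might barely register. Those expectations rest on little evidence and other groups disagree, so I will fit only our own measurements.

The drug term also needs its own data. I will ask for lysate rates at 340 nm on FDG-6-phosphate and glucose-6-phosphate separately, each at 30 mM with 0.6 mM NADP+, with and without inhibitor. Until then, oxidation stays a single unassigned step.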